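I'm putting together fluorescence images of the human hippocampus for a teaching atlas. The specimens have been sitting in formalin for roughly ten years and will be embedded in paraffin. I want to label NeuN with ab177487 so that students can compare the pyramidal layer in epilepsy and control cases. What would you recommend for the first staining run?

Try mouse ab104224 alongside ab177487, with citrate retrieval, titrating from 1:5,000. In chromogen-stained prefrontal cryosections, ab177487 fails from five years in formalin, imitating neuronal loss, while ab104224 works at twenty. Whether that carries over to hippocampus, paraffin or fluorescence is unknown, and findings vary by lab.

Run both on your longest-fixed non-epileptic specimen and on briefly fixed tissue, with no-primary controls. Choose an antibody that shows plentiful neurons in both, favoring whichever shows more, and photograph epilepsy and control cases with similar fixation times.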